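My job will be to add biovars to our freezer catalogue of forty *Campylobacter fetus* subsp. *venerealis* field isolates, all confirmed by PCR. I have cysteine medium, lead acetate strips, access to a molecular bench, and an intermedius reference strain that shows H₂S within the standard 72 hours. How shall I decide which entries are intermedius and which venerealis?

My only clock comes from one obliging strain, and I'd be applying it to forty strangers. Whenever the fast set the time limit, the slow get written off. I remember that the channel polycystin-2 seems silent in frog eggs after the usual few days of expression, yet carries current at a week.

My "silent" cases would be unhurried H₂S producers, permanently catalogued as venerealis. That is a known weakness of this test, which misses about a fifth of intermedius isolates at 72 hours.

I'll therefore enter no negatives that day. Cultures will stay sealed and microaerobic at 37 °C for five days, with an uninoculated control, which should recover most late producers. Blackening at either reading means intermedius. For strips still white, I'll run L-cysteine transporter PCR and enter 714 bp as intermedius and 310 bp as venerealis.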